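Pores just 0.4 µm wide separate two cell populations in a common test of lipid transfer. The recipients may show nothing, yet take up lipid from the donors' unfiltered medium. Possibly the carriers are too large for the pores, so contact wrongly appears necessary.

In cellulose analysis, coarse powders can yield too little glucose after a standard acid treatment, probably because their dense interiors admit acid slowly. Grinding and a longer exposure recover more. In each case, restricted passage can be mistaken for a property of the sample itself.

**Exercise.**

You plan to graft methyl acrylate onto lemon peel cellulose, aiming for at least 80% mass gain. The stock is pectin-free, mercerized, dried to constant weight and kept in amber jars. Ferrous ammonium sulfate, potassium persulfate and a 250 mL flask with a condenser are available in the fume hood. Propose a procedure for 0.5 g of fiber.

**Solution.** The reaction depends on molecules traveling into a dried solid, and narrow routes reduce any response that depends on arrival. Monomer and initiator are the travelers, like the lipid or acid, and drying has probably narrowed their routes. Immediate reaction would give almost no grafting, wrongly suggesting that air or iron had consumed the radicals.

A culture membrane can be bypassed, but this fiber must be swollen, like the powder. Stir it in 100 mL of water for 24 hours at room temperature. Warm that same suspension to 40 °C, add equimolar iron and persulfate, and wait 10–15 minutes. Neither nitrogen nor reduced iron is needed. Slowly add distilled monomer to 0.24 mol/L, hold at 55–65 °C for two hours, and weigh after washing, 72 hours of acetone extraction and drying.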